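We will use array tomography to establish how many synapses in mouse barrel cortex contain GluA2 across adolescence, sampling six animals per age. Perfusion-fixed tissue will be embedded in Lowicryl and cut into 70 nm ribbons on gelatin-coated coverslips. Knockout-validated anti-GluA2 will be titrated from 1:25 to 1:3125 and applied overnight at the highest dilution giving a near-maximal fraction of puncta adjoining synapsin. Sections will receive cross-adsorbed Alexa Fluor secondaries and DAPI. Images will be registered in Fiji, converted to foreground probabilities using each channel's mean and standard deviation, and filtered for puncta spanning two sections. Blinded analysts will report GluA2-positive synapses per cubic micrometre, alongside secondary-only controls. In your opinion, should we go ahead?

To count a GluA2-containing synapse, we need enough label on it to pass detection in two consecutive sections, so let's ask what could remove or invent that signal. Fixation and resin hide some epitopes, but Lowicryl is well suited to receptor labelling, and we can accept that the count means detectable GluA2. Gelatin or the secondaries could add background, which the secondary-only controls should expose. Knockout validation addresses off-target binding, and DAPI lies mostly outside the neuropil we are scoring.

The dilution step needs more thought, because lowering the antibody concentration reduces real labelling as well as background. Our criterion is the fraction of detected puncta that adjoin synapsin. That tells us how trustworthy the visible puncta are, but says little about how many synapses we missed. As an invented illustration, 900 synaptic puncta out of 1,000 and 90 out of 100 score identically, despite a tenfold difference in detection. Choosing the highest dilution with a good score pushes us towards the second case, and overnight incubation does not guarantee saturation.

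Could the analysis rescue us? Scaling by each channel's mean and standard deviation compensates for overall brightness, but cannot recover a synapse with no antibody bound. The two-section rule sensibly rejects specks, yet compounds sparse labelling: if detection per section falls from 80% to 40%, detection in both falls roughly from 64% to 16%. Small, receptor-poor synapses would disappear first. Since synapse size and receptor content may change across adolescence, we could mistake more receptor per synapse for more positive synapses.

I am fairly confident that the dilution rule risks a substantial, age-dependent undercount, so I would change it before proceeding. Using the same titration on the youngest and oldest tissue, we should choose one concentration at which synapsin-adjoining GluA2 puncta per cubic micrometre, corrected for chance overlap, reach a plateau at both ages.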